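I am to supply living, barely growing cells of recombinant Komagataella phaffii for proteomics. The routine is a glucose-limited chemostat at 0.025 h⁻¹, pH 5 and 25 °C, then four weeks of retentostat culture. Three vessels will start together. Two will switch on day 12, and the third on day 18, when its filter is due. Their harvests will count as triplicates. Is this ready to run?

The final stage is identical for all three, but the wait before it isn't. Living things bring their recent past into a test, and uniform handling afterwards needn't erase it. Cereal breeders meet this when they freeze leaves to rank hardiness: late-winter leaves predict survival better than freshly hardened ones, possibly because weeks of frost change their membranes.

My equivalent of those weeks is the chemostat phase. The cereals can't tell me the direction, but in this yeast the longer stay can nearly double the glucose needed for maintenance, and lower viability and biomass yield. My third harvest could hold more dead cells, and I would mistake its altered proteome for replicate scatter.

So it isn't ready. Time in the slow chemostat can change adaptation to near-zero growth even after steady state. The cause is unknown and the evidence covers one strain, but the fix is cheap. I'll inoculate the third vessel six days later, confirm steady state, and switch each at 12 days, about seven volume changes. I'll follow viability throughout, and analyse separately any run that overstays.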